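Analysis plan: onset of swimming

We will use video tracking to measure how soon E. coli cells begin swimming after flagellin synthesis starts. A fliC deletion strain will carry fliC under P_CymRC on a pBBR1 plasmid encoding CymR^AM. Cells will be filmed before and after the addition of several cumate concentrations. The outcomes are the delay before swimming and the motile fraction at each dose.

Timing requires cells that start without filaments, so we will first restore Ser110 and Ala171 in the repressor while retaining its optimized codons and P_CymRC. With CymR^AM on pBBR1, S110G and A171V increase uninduced expression and compress the dose response. Flagellin made beforehand could therefore shorten the apparent delay.

Solvent-only recordings will compare the reverted, evolved and canonical circuits with a fliC-free control. We expect the reverted circuit to be tightest, though not silent. If its cells swim before induction, we will try single-copy integration and recheck before estimating delays.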